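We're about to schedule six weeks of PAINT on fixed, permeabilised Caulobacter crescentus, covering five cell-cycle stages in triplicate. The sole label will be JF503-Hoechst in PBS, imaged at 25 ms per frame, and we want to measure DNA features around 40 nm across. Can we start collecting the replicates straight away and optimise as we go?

Reserve a pilot day, because you are committing a long series to a medium chosen only for being adequate. Solutions that aren't needed for blinking can still change dye brightness, probably through local environmental effects. PBS may broaden your features, and replacing it midway could make sharper imaging look like a biological difference.

In fixed E. coli, this probe works without a switching buffer, yet Tris with cysteamine (MEA) improves its precision from about 18 to 12 nm. The thiol-containing mixture leaves binding times similar. Whether Caulobacter benefits needs checking.

Compare PBS with fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjusted to pH 8.0 after mixing. Use the same cells and settings, washing three times between buffers. If photon counts and unmerged precision improve while event durations hold, collect all fifteen samples in Tris–MEA.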